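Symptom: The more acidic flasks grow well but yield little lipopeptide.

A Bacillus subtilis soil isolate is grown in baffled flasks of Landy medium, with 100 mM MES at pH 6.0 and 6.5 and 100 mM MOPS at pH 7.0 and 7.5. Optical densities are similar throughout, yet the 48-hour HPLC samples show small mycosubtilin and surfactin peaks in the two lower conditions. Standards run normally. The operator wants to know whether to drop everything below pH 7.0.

Likely cause: Buffer identity changed along with pH. Matching buffers to their pKa is normally sensible, but MES at this concentration can itself suppress production, lowering mycosubtilin around sixfold relative to MOPS. Keep the acidic conditions and repeat the screen.

Remedy:

1. Remake every buffered condition with 100 mM MOPS alone, using 20.9 g/L of the free acid. The small increase in drift is worth accepting. Avoid mixing in MES, which would expose every flask to it.

2. Set the pH of the finished medium at incubation temperature, then sterilize by filtration. Retain pH 6.5 as a promising candidate and add a control without buffer.

3. Flag poorly buffered flasks using capacity = 2.303 × C × f × (1 − f), with C = 100 mM and f = 1/(1 + 10^(7.2 − pH)). Capacity at 6.0 is only about a quarter of that at 7.0, so expect more acidification. Move to automatic titration if 6.0 must be maintained.

4. Follow pH, biomass and each product twice daily through 72 hours, and onward while titers rise. A lone 48-hour sample can precede most of the surfactin, whereas a lone late sample can miss the mycosubtilin peak.

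5. Select starting pH and harvest hour as a pair, weighing titer, the ratio of the products and output per gram of dry cells per hour. Inspect the pH curves before crediting the starting value. If a healthy culture produces less than the unbuffered control, question its buffer.

Confirmation: Support for this diagnosis is limited to one strain and medium, and a contaminant in MES could be responsible. Check your isolate in each buffer at pH 6.5, and vet any substitute buffer likewise. If yields differ, grow pH-controlled cultures with and without the suspect buffer. A gap that persists indicates inhibition.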